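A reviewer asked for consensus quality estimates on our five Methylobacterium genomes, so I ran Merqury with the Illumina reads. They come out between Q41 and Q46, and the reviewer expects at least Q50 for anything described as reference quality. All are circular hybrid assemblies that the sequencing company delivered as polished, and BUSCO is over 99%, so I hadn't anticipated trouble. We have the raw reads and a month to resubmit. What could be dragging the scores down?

My best bet is patchy Illumina coverage. At nearly 70% GC, Methylobacterium has regions that sequence poorly, so long-read errors there escape polishing, and Merqury also counts correct but uncovered sequence as wrong. Next comes incomplete polishing by the company. Your scores imply 25 to 80 errors per megabase, which BUSCO would barely notice.

To tell these apart, map the Illumina reads back and view Merqury's assembly-only k-mer BED file alongside depth in IGV. Well-covered sites where reads consistently disagree, especially at homopolymers, are real errors. Run Polypolish, then Pypolca in careful mode, and rescore, which should take a day. If that falls short and you have Nanopore R9.4.1 reads, try Medaka followed by NextPolish, even on a Unicycler hybrid. Medaka probably fixes repeats that short reads can't, but adds many indels that take good Illumina coverage to remove, so keep the result only if the final score improves. If errors persist, reassemble with Autocycler and polish again, first redoing the basecalling if you have Nanopore signal files.

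If the flagged sites have almost no coverage, those reads can't fix them. Order PCR-free libraries at about 100x this week, ideally from the original DNA. Should time run out, report QV both genome-wide and for adequately covered regions, stating the fraction excluded, and say "complete" in place of "reference quality".

Before spending anything, confirm that each meryl database used both read files from the right isolate and a k from best_k.sh. In your response, mention that the same reads served for polishing and scoring.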